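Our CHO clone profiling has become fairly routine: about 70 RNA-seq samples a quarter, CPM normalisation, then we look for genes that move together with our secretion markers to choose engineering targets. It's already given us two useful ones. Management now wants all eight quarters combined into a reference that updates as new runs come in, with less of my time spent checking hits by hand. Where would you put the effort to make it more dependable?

I'd put most of the effort into stopping run, library size and clone effects from masquerading as co-expression.

1. Reprocess all quarters with one pipeline and annotation, replacing plain CPM with TMM log CPM, since highly expressed product transcripts can skew everything else.
2. Scaling can leave genes tracking depth, creating or hiding correlations. Each quarter, correlate every normalised gene with log library size. If well over 5% fall outside ±2/√n, regress it out per gene, first checking it doesn't track productivity.
3. Calculate correlations within each quarter, adjusting for culture day, host and product and averaging clone replicates, then meta-analyse them. New runs simply add another estimate.
4. Automate your manual checks, requiring adequate expression, robustness to outliers, a consistent direction in at least six of eight quarters, and association with measured specific productivity.
5. Include the same control RNA in every run, and version each update after it passes QC.

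Before switching, check that top hits replicate in a held-out quarter and that your two proven targets still rank well.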